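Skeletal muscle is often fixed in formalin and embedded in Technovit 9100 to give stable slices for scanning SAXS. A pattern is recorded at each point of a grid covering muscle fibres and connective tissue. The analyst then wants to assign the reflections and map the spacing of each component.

Neither toughness nor behaviour in ethanol predicts which reflections remain. Ethanol alone removes muscle peaks and leaves collagen peaks, yet this embedding can erase collagen's peaks while sparing the myofibril (1,0) and (1,1) pair. That pair moves outside native windows, so divide its reference q values by 0.7 before fitting two broad Gaussians plus background. Fit collagen only if summed meridional profiles show orders of a 64–67 nm period, and never equate their absence with absent collagen. The evidence is thin, so confirm both effects with a pilot scan.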